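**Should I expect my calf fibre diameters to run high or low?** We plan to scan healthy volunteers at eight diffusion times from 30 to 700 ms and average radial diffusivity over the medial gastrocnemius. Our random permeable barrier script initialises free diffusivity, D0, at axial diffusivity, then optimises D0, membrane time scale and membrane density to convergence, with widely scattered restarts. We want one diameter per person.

**Best answer.** Seeing axial diffusivity entered as D0 made me pause, because a borrowed number can distort a fit. When the model cannot correct that number, it bends its other parameters instead. Something similar happens when chemists force one slope on an MRI contrast probe whose potency rises with concentration, and so overstate its dilute potency. In muscle, locking D0 to axial diffusivity probably sets it too high, shrinking diameter and inflating permeability.

That requires D0 to be locked, however, and yours is optimised with everything else. The restarts also keep the first guess from deciding the answer.

So expect no shift in either direction from that choice. D0 should settle near 1.6 µm²/ms, roughly 0.9 times axial diffusivity, and regional averaging reduces the noise that troubles free fits in single voxels. Run the script as it stands.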